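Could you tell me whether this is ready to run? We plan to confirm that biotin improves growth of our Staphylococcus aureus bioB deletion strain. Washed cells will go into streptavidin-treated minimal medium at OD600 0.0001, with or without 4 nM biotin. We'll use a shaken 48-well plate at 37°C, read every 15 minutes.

You are testing a supplement in just one comfortable condition, which can hide a benefit whenever cells meet an easy demand from their own supply. Wild-type S. aureus can gain nothing from biotin at 37°C yet grow faster with it at 30°C. Labs differ on this, so check it if you ever move to the wild type.

That masking requires a working synthesis pathway, however. Your strain lacks biotin synthase, so it needs the vitamin even at its best temperature.

Go ahead at 37°C. Keep the washing and heavy dilution, since a few nanomolar biotin fully supports growth, and expect sustained growth only in the supplemented wells.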